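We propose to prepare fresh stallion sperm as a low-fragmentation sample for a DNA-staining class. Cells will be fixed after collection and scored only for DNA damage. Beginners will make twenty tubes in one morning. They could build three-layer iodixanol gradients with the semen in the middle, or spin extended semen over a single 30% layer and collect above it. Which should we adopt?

Collecting everything above one barrier raises the question of what else is held there. Unlike things can share a position, much as a six-subunit protein can leave a sizing column where four subunits are expected. On 40% iodixanol this is a real problem, since dead and fragmented sperm float with intact ones and the band is scarcely improved.

For that to happen, the barrier must be dense enough to support both populations. Yours is 30% (1.163 g/ml), which lies between them in fresh stallion semen, so the damaged cells largely sink through. Three layers would additionally improve morphology and progressive motility, but the class scores neither. Adopt the simpler single layer, spin at 1,000 × g for 20 minutes, and collect the sperm above it.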